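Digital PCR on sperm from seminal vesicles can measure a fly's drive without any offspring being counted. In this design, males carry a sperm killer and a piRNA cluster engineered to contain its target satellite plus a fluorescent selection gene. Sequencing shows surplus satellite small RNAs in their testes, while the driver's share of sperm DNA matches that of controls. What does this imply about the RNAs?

Start from what each instrument sees. Sequencing reports a total, T = A + I, where A is active RNA and I is inactive RNA of the same sequence. The sperm ratio can respond only to A. A rise in T with an unchanged ratio therefore has two explanations: A rose without consequence, or the surplus went into I. More reads or droplets sharpen both measurements without separating these cases.

The selection gene makes the second case plausible, because a strong promoter may alter the production or routing of cluster transcripts. That mechanism is unproven, and markers need not always interfere.

It follows that the promoter must be removed while the insert stays. Excise a floxed marker with Cre and cross Cre out, or delete it by editing. Verify by PCR, then repeat both measurements on matched parental, marked and unmarked males. A shift unique to unmarked males points to masking. Surplus RNA without a shift argues only against that dose with that driver.

If A matters, raising it from the native satellite should shift the ratio too. Kipferl loss tests this prediction only if replicated sequencing finds more of the small RNAs in those males' testes, and its effects on other repeats keep it from being decisive alone.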